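Dear colleague,

Seeing a wound-responsive gene active in cotton seedlings, a hasty reader would call that its normal expression. But the bacteria used to deliver reporter genes induce wound responses themselves. Strains that give more reporter signal also provoke more of this response, although why the strains differ is unknown.

Likewise, two astrocyte genotypes can seem to have equal calcium peaks when washed into serum-free saline. Within minutes the wash raises the peaks of one, probably by removing lipoproteins. In both cases, a reaction to the procedure is easily taken for the cell's own character. Now to your plan.

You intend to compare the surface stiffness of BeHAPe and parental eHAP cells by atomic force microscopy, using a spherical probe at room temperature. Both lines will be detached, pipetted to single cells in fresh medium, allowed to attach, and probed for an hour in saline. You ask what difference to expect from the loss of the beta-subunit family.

Your dispersal and saline correspond to the infection and the wash, and, as with the astrocytes, identical treatment need not affect both lines equally. Patch-clamp experience from one laboratory is that shear and fresh medium make BeHAPe cells bleb and seal poorly, whereas the parent does not bleb this way. Newly formed blebs lack a supporting cortex, so I suspect that BeHAPe will read softer or more variable. You might credit the missing subunits, although an off-target mutation is probably behind the blebbing.

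Adopt the patch-clamp preparation for both lines. Filter medium from a culture left a week after confluence. Lift with Versene the day before, resuspend and plate in that conditioned medium, and separate through a 10 µm mesh with very little pipetting. Its benefit for stiffness measurements is untested, so compare it with your original method; a handling artefact should shrink. Probe smooth cells, and limit each dish to about 30 minutes in saline.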